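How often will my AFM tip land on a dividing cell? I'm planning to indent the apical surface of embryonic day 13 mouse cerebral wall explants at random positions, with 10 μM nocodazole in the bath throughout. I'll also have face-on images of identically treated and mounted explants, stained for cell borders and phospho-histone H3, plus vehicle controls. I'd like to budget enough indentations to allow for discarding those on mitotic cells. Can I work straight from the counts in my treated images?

A density depends both on how many cells there are and on how much surface they occupy. In embryonic day 13 mouse cerebral wall slices, 10 μM nocodazole lengthens the apical surface about 1.2–1.3-fold, so mitoses per unit length can drop about 20% with their number unchanged. That matters when someone reads the drop as a defect in migration or mitosis. Since labs differ in what they find, that person should measure treated over vehicle length in their own samples and multiply treated density by it, as a correction along one axis.

Your tip, though, will land on the treated surface as it actually is. If the mitoses have moved apart, it really will meet them less often. The raw density is the quantity you want, and scaling it up would overpredict your hits.

1. In the treated images, select the region you intend to probe and measure its area.
2. Count the mitotic cells that reach the surface there, and divide by that area.
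3. Use the border stain to measure the mean area that a mitotic cell exposes at the surface. Take this from treated explants too, because nocodazole enlarges apical endfeet.
4. Multiply density by mean exposed area to get p, the chance that a random point falls on a mitotic cell. If you will also discard contacts that overlap one, widen each outline by the contact radius and use the fraction of the image covered.
5. For n indentations, expect n × p hits. To keep m readings on average, schedule m/(1 − p).

Suppose p comes to 0.10 and you want 180 usable readings. You would plan 200 indentations and expect to discard about 20. The vehicle images don't enter this calculation. Go ahead and budget from the uncorrected treated counts.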